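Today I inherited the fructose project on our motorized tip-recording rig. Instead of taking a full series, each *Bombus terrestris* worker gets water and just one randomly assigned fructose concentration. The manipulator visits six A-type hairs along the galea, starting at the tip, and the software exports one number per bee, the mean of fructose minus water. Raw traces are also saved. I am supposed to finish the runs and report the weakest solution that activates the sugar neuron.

What goes into that exported number? Half the contacts are on hairs 4–6, which respond more strongly to water than the first three. The software cannot separate those spikes from the main sugar neuron's, and neither can I. Solutes suppress water firing, so the subtraction probably removes spikes that were no longer present during the fructose contact. A real response could average out to nothing.

Randomizing concentrations across bees does not help, because the suppression happens inside each hair. A position term would only remove a constant offset, and skipping the blank would let water spikes pass as detection.

I will reprogram the manipulator for hairs 1–3 in every remaining bee and extract just those hairs from the saved traces. I need main-neuron counts for 0.1–1.1 seconds after the artifact, one row per contact. Then I can fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with water as the factor's reference level, and report the first significant increase after Holm adjustment, plus the dose beneath it.

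The evidence on positions is thin, so before looking at fructose I will plot our water counts by hair.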